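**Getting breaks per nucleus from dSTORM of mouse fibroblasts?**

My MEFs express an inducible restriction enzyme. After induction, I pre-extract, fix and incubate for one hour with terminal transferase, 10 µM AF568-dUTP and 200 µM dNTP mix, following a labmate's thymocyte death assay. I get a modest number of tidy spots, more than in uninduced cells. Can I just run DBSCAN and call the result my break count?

**Accepted answer**

Not yet, because clustering cannot find an end that never received a fluorophore. With that mix, the transferase probably fills some tails entirely with natural bases before it manages to add the slower, bulkier dye-dUTP. Your labmate would never notice, as dying thymocytes have vast numbers of ends.

Redo the stain with the dye at fivefold excess, meaning **50 µM AF568-dUTP to 10 µM total dNTPs**. Use roughly 4 µL of TUNEL kit enzyme in a 100 µL reaction per coverslip, and extend the incubation to **12 hours at 37 °C**. Keep the chamber dark and wet enough to prevent drying. Finish with three PBS washes and 30 minutes of blocking.

The explanation is plausible but unproven, and there is no known correction factor for your existing images. You can test the recipe by splitting one induced batch across several times and dNTP concentrations. Look for a plateau in spots above background, with a nearly empty no-enzyme control. Keep your uninduced comparison too, since free 3′ ends at replication sites also give signal.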